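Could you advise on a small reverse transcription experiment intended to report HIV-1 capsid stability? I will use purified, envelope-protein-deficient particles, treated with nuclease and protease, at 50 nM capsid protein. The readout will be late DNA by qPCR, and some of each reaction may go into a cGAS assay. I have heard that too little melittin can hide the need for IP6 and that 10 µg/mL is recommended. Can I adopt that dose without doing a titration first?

Yes, you can start there, with a reaction lacking IP6 built into the experiment. With particles like yours at that concentration, 10 µg/mL melittin gives efficient reverse transcription, and leaving out IP6 impairs it.

What you heard is right. When melittin drops below about 2.5 µg/mL, late products can be made with no IP6 supplement. Someone looking only at yield could accept such a dose and underestimate the requirement. Lingering membrane might be guarding the core, or the virion's own IP6 might be staying inside, though you needn't settle that to proceed.

1. Prepare 50 mM Tris (pH 7.5 at 37°C), 100 mM NaCl, 1.65 mM MgCl2 and 1 mg/mL bovine serum albumin. All amounts here are final concentrations.
2. Include 1.124 mM ATP, 323 µM GTP, 173 µM UTP and 25 µM CTP, plus 5.2 µM dATP, 4.6 µM dGTP, 6 µM dCTP and 8 µM dTTP.
3. Add particles to 50 nM capsid protein and melittin to 10 µg/mL.
4. Make every sample a matched pair, one with 40 µM IP6 and one with none. This comparison is what lets you interpret the DNA in terms of stability.
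5. Set up a control without melittin and another without dNTPs. The second shows how much signal is background, including carried-over plasmid.
6. Incubate for 16 hours at 37°C and quantify late products. Look for a strong supplemented signal and a clear reduction in its partner.

Your dose is also comfortably under the level, about 25 µg/mL, above which melittin can inhibit a subsequent cGAS assay.

Save the series at 1, 2.5 and 10 µg/mL, each with and without IP6, for a pair that unexpectedly looks alike, or for scaling up with a different strain, particle concentration, purification or melittin lot. For this experiment, go ahead at 10 µg/mL with the pairs included.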